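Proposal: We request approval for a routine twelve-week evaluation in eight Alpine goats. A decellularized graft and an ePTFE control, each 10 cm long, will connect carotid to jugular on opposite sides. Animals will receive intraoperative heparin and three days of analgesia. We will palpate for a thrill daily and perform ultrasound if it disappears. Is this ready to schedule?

Review: The protocol leaves neither of an organ's principal outlets undisturbed, and monitors only whether flow continues. Partly obstructed channels can keep flowing while pressure builds behind them, so the organ may suffer before the alarm is triggered.

Both materials can cause jugular stenosis near the anastomosis. Within about four weeks, narrowing on both sides can produce brain edema, potentially while a thrill is still palpable. A goat could pass its daily check and nevertheless need euthanasia. The evidence across laboratories is inconsistent, and the risk in this herd needs checking directly.

Please amend before scheduling. Implant one graft per goat and preserve the opposite jugular, a logical though untested precaution. Randomize four animals to each material, balanced for side, and describe the work as a feasibility study.

Replace ultrasound on demand with weekly imaging of the graft and both veins. Specify that bilateral narrowing triggers prompt veterinary review and closer monitoring. Add head swelling, dullness, head pressing, ataxia, blindness and seizures to the daily sheet as emergencies, regardless of the thrill.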